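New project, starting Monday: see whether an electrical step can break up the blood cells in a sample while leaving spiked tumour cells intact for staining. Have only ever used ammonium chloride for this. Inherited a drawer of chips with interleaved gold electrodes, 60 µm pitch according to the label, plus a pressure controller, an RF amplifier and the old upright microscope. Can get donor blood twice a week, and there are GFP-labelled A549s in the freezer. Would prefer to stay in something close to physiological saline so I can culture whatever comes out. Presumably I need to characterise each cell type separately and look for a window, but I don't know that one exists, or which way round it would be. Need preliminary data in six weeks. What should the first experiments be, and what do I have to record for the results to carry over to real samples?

Expect the larger A549s to porate first at low frequency. Your best chance is that they reseal while red cells haemolyse; leukocytes will be harder.

1. In week one, pump each type separately in PBS at 1 to 2 mm/s, trying 0.1, 1 and 5 MHz at 2 to 20 Vpp, watching for bubbles. Repeat at other speeds. Keep the flow on, because near 1 MHz dielectrophoresis can park stationary cells over the weak-field electrode centres, where their survival could suggest a false window.
2. Count outlet survivors against the input and against unpowered and ammonium chloride controls, adding propidium iodide after 30 minutes. Confirm A549 regrowth.
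3. By week three, test promising settings on spiked, diluted blood, then repeat with three donors.

Record voltage at the pads, frequency, actual gap, channel height and width, measured flow speed for each threshold, exposure, conductivity, temperature, haematocrit, blood age and cell diameters. Patient tumour cells are often smaller than A549s.

If no window appears by week four, use ammonium chloride followed by CD45 depletion.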